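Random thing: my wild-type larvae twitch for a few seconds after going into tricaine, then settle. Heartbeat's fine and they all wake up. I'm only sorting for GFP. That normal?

Yes, that's normal. Larvae often twitch briefly as tricaine takes effect, and a steady heartbeat with full recovery means they're tolerating it well. For routine sorting:

1. Use about 160 to 200 mg/l in embryo medium, from a stock buffered to around pH 7, since unbuffered tricaine is acidic and irritating.
2. Give them a minute or two to stop responding to touch before you start moving them.
3. Work in batches you can finish in 10 to 15 minutes, dropping them straight into fresh medium as you sort.

If they start taking much longer to settle, thaw a fresh aliquot, and keep the stock out of the light. Otherwise, carry on as you are.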